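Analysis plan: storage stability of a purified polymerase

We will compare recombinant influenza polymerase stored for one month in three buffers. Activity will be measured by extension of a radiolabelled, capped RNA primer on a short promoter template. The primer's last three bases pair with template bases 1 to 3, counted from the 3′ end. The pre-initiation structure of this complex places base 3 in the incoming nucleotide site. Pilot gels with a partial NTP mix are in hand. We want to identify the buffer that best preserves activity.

The existing primer will be retained. Short overlaps become a concern when a rigidly held template makes the primer pair beyond the base in the incoming nucleotide site. Extension can then survive in a partial mix but disappear once the NTP matching that base is supplied, probably because the two compete. Here base 3 occupies that site and the primer ends opposite it, so there is no excess match to remove.

Three independently stored aliquots per buffer will be assayed with all four NTPs, at equal protein concentration and within the linear time range. Every gel will carry a no-enzyme lane and a freshly thawed reference. A routine stalled reaction will confirm band identity, with expected length equal to primer length plus the last position copied, minus three.

Activity will be calculated as background-corrected full-length signal divided by total lane signal, then normalised to the reference. Buffers will be compared by analysis of variance with gel as a blocking factor. We will report differences with 95% confidence intervals and read reduced product as reduced activity.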